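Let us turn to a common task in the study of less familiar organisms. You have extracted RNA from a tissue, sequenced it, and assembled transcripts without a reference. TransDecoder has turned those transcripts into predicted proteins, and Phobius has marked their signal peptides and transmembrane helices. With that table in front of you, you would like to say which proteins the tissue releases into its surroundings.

Remember that the first residue of each protein is a guess. When TransDecoder guesses too early, a real signal peptide ends up behind residues that the cell never translates. Phobius expects signal peptides at the very front, so it may label this greasy stretch a membrane helix. Filter now, and you throw away a secreted protein.

So give those proteins a second chance. Among all your ORFs, complete or 5′-partial, look for an early helix with no signal peptide. Try helices starting within 70 residues, although that number is untested. Walk upstream from the helix to the first methionine you meet, make it residue one, and ask Phobius again. If a signal peptide emerges, keep the new start and flag it. If you meet no methionine, leave the case open. Add the recovered proteins to your earlier positives, and only then exclude anything that retains a helix.

Can this fool you? Yes, a shortened membrane anchor can pass too, and we do not know how often. Align homologs to see whether they start where you cut and whether you removed anything conserved.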